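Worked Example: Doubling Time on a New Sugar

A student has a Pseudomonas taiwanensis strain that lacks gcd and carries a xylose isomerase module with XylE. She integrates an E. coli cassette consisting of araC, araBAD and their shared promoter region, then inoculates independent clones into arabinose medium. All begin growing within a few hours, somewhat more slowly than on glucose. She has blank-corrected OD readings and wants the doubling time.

Fit ln(OD) against time over each clone's exponential phase, divide ln(2) by the slope, and report the mean and spread. Such fits can mislead after long, scattered lags, when mutants may have escaped a harmful component. In this host, araE can cause that pattern even as one natively regulated copy, and should be tested before raising expression. Her cassette contains only araCBAD, which supports good growth, and her clones start promptly, so the ordinary calculation stands. Because outcomes vary between laboratories, she should check that the replicate curves agree as she fits them.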